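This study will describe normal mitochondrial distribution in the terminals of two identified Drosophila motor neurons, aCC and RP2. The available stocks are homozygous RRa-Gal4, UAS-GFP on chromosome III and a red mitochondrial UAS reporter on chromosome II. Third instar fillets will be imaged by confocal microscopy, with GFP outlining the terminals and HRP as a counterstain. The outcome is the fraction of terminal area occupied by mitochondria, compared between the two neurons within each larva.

The paired analysis will include only larvae with two driver-GFP chromosomes. These will be bred by making the mitochondrial reporter stock homozygous for the driver and crossing it back to the driver stock. Directly crossing the available stocks gives one copy, which is expected to reveal aCC on muscle 1 but omit RP2. Any such larvae will be analyzed separately as aCC-only.

Because this pattern is inconsistent across laboratories, a pilot will first establish the fraction of hemisegments with GFP-positive terminals on muscles 1, 2, 9 and 10 under our conditions.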